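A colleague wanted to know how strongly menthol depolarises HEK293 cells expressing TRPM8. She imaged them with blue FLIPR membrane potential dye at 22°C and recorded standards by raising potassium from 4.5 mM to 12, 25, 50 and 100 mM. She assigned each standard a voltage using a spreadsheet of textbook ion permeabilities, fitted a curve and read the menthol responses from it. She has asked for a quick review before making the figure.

Textbook permeabilities can compress the voltage scale and understate responses, however good the curve looks. She should make a Nernst fit, regressing ln(F/F0) on ln(K/4.5 mM) above 10 mM with an intercept. The slope, |z|, is the dye's apparent charge magnitude and should approach 0.7. If so, ΔV = (25.4 mV/|z|) × ln(F/F0) can match voltage clamp to roughly 10%.

Values of 1 upward suggest underestimation. Anything well short of 0.6 needs electrical confirmation before use, because K⁺ may not govern her HEK cells' potential, and the responses could be overstated twofold or worse.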